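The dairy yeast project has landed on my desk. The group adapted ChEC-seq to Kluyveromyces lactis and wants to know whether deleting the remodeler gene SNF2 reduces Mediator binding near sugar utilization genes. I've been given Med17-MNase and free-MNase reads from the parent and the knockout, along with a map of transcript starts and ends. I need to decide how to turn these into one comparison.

I could mistake altered free-MNase expression or cutting for altered Mediator binding if I simply divided by that control, even at matched depth. I'll check blots and control tracks first. If the strains differ, I'll calculate log2(upstream/end) within each library, using 500 bp before each transcript's start and 500 bp centered on its end, then subtract parent from knockout. Both windows share one enzyme dose. I must verify that ends in this species are open, unbound and not selectively changed by the knockout. I'll score free MNase on its own, and an equal shift there means no binding claim.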